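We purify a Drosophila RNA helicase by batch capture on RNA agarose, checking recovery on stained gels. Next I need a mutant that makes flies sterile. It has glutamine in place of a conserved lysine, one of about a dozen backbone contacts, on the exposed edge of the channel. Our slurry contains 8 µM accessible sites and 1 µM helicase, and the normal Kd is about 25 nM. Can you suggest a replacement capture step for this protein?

Try your existing resin first, as recovery will probably be close to normal. Sterility says little about capture when about eleven contacts remain. Estimate loading by dividing the excess site concentration by itself plus Kd. Even if Kd climbs to 250 nM, 7/7.25 gives roughly 97%.

Not every group sees such tolerance, so run a small batch beside wild type. Keep washes short, and compare input, unbound, wash and eluate lanes. Switch resins only if losses are substantial, and don't cite a good yield as proof of unchanged affinity.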